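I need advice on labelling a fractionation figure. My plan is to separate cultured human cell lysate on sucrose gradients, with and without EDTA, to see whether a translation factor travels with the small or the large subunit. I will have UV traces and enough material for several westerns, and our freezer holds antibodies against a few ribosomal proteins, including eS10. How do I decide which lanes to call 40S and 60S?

Most people would blot for eS10 and write "40S" above its strongest lanes. That works in untreated, magnesium-containing lysate at ordinary salt. After 30 mM EDTA, however, eS10 in HeLa lysate with CHAPS and heparin runs with smaller complexes and is undetectable in the 40S peak. How far this extends to other cells, buffers or 40S proteins is unknown, so swapping antibodies still requires a check. Copying the untreated labels also fails, as EDTA slows the subunits' sedimentation.

Let RNA supply the labels. Verify that treatment abolishes the polysome and 80S peaks, then retain both gradients in full, including the uppermost fractions. Divide each fraction for RNA and protein extraction. In each condition, use the UV trace with 18S rRNA to place the 40S, and with 28S to place the 60S.

Probe every fraction and the input, making sure neither RNA nor protein is degraded. Should your factor turn up in the light lanes, it could still be a subunit binder.

Print the rRNA panel above the westerns, and show as markers only proteins that track it.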